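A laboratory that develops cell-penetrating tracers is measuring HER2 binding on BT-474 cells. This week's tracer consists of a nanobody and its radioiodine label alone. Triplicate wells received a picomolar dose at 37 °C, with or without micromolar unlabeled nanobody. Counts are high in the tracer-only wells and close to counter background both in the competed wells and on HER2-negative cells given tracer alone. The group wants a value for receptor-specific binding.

Write total binding as T = S + N, where S is receptor binding and N is everything else. Suppose the competitor removes a fraction f of S and an amount D of N. Blocked binding is then B = (1 − f)S + N − D, which gives:

T − B = fS + D.

The term D matters when a cell-penetrating peptide such as penetratin creates substantial receptor-independent binding, some of which free nanobody may displace. In that case, one would estimate D from negative cells with and without competitor, and deduct it.

This tracer carries no such peptide, and it barely binds negative cells. Because D cannot exceed N, and N is close to zero, D is negligible. The nearly empty competed wells also show that f is close to one. The expression reduces to the usual one:

S = T − B.

Convert the counts to percent of added activity per matched cell amount and subtract the means. The standard error is the square root of the sum of their squared standard errors. Divide S by T for the specific fraction. No further correction is needed.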